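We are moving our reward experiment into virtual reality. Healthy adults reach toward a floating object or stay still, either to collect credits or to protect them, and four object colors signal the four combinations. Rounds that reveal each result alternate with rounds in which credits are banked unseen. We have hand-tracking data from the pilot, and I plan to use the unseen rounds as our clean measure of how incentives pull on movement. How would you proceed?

Score the two round types separately, and predict more Pavlovian bias when results go unseen. Hiding outcomes can suppress responses mainly to loss cues, widening the bias even while accuracy rises, so those rounds are not a neutral readout.

For each type, compute (reach-to-collect − reach-to-protect) + (stay-to-protect − stay-to-collect) from the accuracies. Compare the scores, adjusting for round number, and examine all four conditions before interpreting the difference. Either reduced perceived control or greater caution could produce it. Evidence is limited, so check whether your pilot shows this pattern for reaching.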